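A stress researcher would expect a mock interview to set people brooding again when repeated weeks later. I read that it can fail to, possibly because the novelty has gone, even though their hearts still race.

Mood experiments have a similar difficulty. A clip before every block of choices keeps changing how people say they feel, while its pull on their choices dwindles, for unknown reasons. Both outcomes respond best to the first encounter.

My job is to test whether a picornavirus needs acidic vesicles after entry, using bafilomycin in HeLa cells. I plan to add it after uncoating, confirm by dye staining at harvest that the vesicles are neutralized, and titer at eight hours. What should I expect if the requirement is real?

I'd be judging sensitivity after long exposure, when responses can fade despite signs that treatment is working. My dye is the racing heart, and titer is the brooding or choosing. I might get a normal yield and wrongly dismiss acidification.

Ammonium chloride can do this: one picornavirus yields normally under continuous treatment, but poorly when the same dose first arrives during exponential growth. For bafilomycin I can only suspect it.

Before concluding anything negative, I'll measure a growth curve and start the drug in separate wells after uncoating, before the rise, midway, at its end and on the plateau. I'll match medium changes, harvest together, and compare titer and RNA with controls.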